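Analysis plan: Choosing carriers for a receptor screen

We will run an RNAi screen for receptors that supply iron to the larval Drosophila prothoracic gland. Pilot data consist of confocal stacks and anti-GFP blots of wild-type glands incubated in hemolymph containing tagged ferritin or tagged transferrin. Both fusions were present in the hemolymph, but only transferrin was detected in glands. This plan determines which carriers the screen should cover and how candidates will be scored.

The natural first move would be to drop ferritin and screen for lost transferrin-GFP signal. That could discard a real supply route. Label per iron atom equals tags per carrier divided by iron atoms per carrier, which is about 1:1 for transferrin and perhaps 1:1,000 for ferritin. GFP might also obstruct ferritin binding. Neither explanation is proven, and amplifying the signal would address only the first.

Carrier selection will therefore rest on rescue of iron-starved glands.

1. Recipients will have gland-specific AGBE knockdown, which leaves them functionally short of iron with normal trafficking. This choice matters most, because wild-type glands have no deficit to correct.
2. We will collect hemolymph from iron-supplemented and iron-chelated donors.
3. Brain-ring gland complexes will be cultured with it in Schneider's medium for 24–48 hours initially. Medium alone and co-cultured fat body will serve as negative and positive controls and determine the final duration.
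4. Rescue will mean that both red heme-precursor fluorescence under ultraviolet light and Alas transcript fall below medium-only levels. Quantitative PCR will resolve partial responses.
5. We will test ferric ammonium citrate and hemolymph from transferrin-1 knockdown donors, confirming that those donors' fat bodies no longer rescue.
6. Evi5-deficient glands, which traffic poorly, should resist rescue in culture.
7. We will inject iron-starved second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. Intact loaded ferritin should reduce developmental delay most.

Ferritin will enter the screen if rescue needs iron-fed donors, persists without transferrin, and is not matched by free iron. Candidates will be scored by loss of rescue, since even a bright gland can remain starved.

Hits will be provisional. Rescue does not establish endocytosis or uptake by healthy glands, other carriers may contribute, and injected ferritin could act through another tissue.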